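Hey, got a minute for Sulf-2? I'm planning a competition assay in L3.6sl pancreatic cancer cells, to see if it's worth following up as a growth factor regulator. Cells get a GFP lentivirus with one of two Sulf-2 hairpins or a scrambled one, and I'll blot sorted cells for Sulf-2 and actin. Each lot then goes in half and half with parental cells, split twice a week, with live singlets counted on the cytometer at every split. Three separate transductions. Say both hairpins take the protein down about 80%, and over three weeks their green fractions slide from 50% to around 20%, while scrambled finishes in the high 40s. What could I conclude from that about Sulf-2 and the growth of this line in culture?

The shift in green fraction can first be converted into a growth difference. Going from 50% to 20% lowers the ratio of green to parental cells fourfold, against roughly 1.1-fold for scrambled. That amounts to nearly two doublings lost in three weeks, or roughly a 9% deficit if the line doubles daily.

Viral integration, GFP expression and hairpin processing can all burden cells, and silencing of the marker can mimic their loss. However, the scrambled cells share these burdens, along with any stress from transduction reagents or sorting, and lose only a few points. The shared cost would have to be about ten times larger to explain the result. Sequence-specific toxicity escapes that control, but two different hairpins giving similar knockdown and similar depletion make it an unlikely explanation.

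The medium and the parental cells also play a part. Sulf-2 is secreted and edits heparan sulfate outside the cell, so neighbours could supply the missing enzyme, while serum growth factors could lessen the need for it. Both would tend to shrink the disadvantage. They would complicate a negative result, but here any rescue is evidently incomplete, which fits with much of the enzyme staying on the surface of the cell that made it.

Splitting deserves a thought because trypsin strips surface proteoglycans, and altered heparan sulfate could affect detachment, clumping or reattachment. Explaining the entire decline would require about 20% selective loss at each of six splits. With complete harvests and good dissociation that is unlikely, although a smaller contribution is possible.

The result would support the conclusion that Sulf-2 is needed for full net growth of L3.6sl cells under these culture conditions, with knockdown causing a modest, sustained competitive disadvantage. It would not distinguish slower division from poorer survival, or establish a growth factor mechanism. Follow-up is justified, starting with hairpin-resistant rescue by active versus catalytically inactive Sulf-2, then ligand response assays.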